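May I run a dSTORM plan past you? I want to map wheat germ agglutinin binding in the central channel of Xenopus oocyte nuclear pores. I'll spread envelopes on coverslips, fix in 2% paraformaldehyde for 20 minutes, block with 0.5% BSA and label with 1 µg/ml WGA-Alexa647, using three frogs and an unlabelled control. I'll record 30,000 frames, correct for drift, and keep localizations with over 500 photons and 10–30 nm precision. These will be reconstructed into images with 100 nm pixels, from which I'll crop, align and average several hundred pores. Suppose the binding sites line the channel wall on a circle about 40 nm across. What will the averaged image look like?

The deciding comparison is between the 40 nm circle and your 100 nm reconstruction pixels. The entire ring, including its hole, is smaller than one pixel. Depending on where a pore falls on the grid, its localizations will land mostly in one pixel or be shared among a few neighbours. Seeing a hole requires several pixels across the ring, and binning has discarded that information before you crop or align anything. Averaging several hundred such images will reduce noise, and interpolation will smooth them, but neither will restore the centre.

Fortunately, the localization coordinates retain the finer information, so you can render the same data with pixels of about 2–5 nm or, better, align the coordinates directly and plot their radial density.

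Precision then becomes the limit. A ring blurred by a Gaussian keeps a central dip only if the standard deviation is below about 0.7 times its radius, which is roughly 14 nm here. At 10 nm precision you would see a modest dip, whereas at 20–30 nm the centre fills in. Residual drift and alignment error add to that blur. The lectin is only several nanometres across, so its size matters less. You should therefore keep the brightest localizations, with precision near 10 nm or better, and compare the radial profile with simulated rings and filled discs at your measured precision. An independent outer-ring marker such as gp210 would help you centre the pores without biasing the shape.

As planned, the average will be a single filled spot, roughly one to two pixels wide, with no central hole, even though the binding sites really form a ring. It could not be taken as evidence that the lectin binds throughout the channel. Revealing the ring will require both much finer rendering and a tighter precision filter.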